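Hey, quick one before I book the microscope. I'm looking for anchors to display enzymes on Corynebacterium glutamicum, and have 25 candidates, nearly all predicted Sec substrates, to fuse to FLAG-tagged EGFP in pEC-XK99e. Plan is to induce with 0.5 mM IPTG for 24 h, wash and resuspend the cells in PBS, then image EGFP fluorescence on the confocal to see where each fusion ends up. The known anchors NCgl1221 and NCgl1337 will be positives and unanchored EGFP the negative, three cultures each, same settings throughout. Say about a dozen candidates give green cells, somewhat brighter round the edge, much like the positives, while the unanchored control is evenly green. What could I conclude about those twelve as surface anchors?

Suppose the twelve later displayed no enzyme, although every control had looked right. The unseen step would be crossing the envelope, since EGFP glows whether or not it gets outside. The unanchored control shows only what soluble cytoplasmic protein looks like, and the positives could also glow from inside.

That failure is quite plausible. The cell is under a micrometre wide, its envelope is tens of nanometres thick, and confocal resolution is roughly 200 to 250 nm. EGFP on the inner face of the membrane therefore gives the same rim as EGFP on the surface.

The reporter also biases the result. Sec exports unfolded chains, and EGFP often matures poorly afterwards, whereas molecules retained in the cytoplasm fold well. Brightness could thus favour stalled or inward-facing fusions, while good anchors look dim.

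The twelve can be called expressed and probably envelope-associated, but not surface-displayed, and the other thirteen cannot be rejected. Before booking, add anti-FLAG and a far-red secondary on intact, unpermeabilised cells for all 25, with a viability dye and FLAG-tagged unanchored EGFP as the negative. Rank by antibody signal, then confirm the best by whole-cell activity with the intended enzyme.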